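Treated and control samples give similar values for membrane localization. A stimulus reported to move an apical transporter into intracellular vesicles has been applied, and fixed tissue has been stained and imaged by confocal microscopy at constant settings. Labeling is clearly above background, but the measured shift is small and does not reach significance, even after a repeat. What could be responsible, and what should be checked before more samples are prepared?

The likeliest cause is a measurement that dilutes a real shift. Internalized transporter often stays within a micrometer of the apical membrane, so a generous membrane mask counts those vesicles as surface signal. Inspect the existing images blind: if treated samples can be recognized by their puncta, fix the analysis first.

The possibilities, in the order worth checking, are these:

- The membrane region is too broad or is defined by the transporter itself. Use an independent marker, such as phalloidin or ZO-1, and compare a narrow apical band with the adjacent 1 to 2 µm of cytoplasm. Subtract background and use consistently oriented membranes. For bile canaliculi, try 0.5 µm bands on the two ZO-1 peaks and omit the center, which may sample either lumen or microvilli.
- The imaging hides the change. Constant settings can still saturate the membrane, so inspect the raw histograms. Reimage a few slides with a 1.3 to 1.4 NA objective, a pinhole of one Airy unit and 70 to 100 nm pixels.
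- The stimulus failed or the timing missed the response. Look for independent evidence, such as altered secretion or signaling, and compare dose, species and timing with the original report. Retrieval can reverse quickly, including during a delay before fixation.
- The preparation underreports vesicles. On spare sections, titrate the antibody and compare saponin with Triton permeabilization, ideally beside a known positive control.
- Variation obscures a modest effect. Plot one value per animal, marked by batch, and check whether only one tissue region responds. A confidence interval that includes the published effect means the experiment is inconclusive.

Prepare more samples only after these checks, starting with a short time course and using the observed variation to set group sizes. If the stimulus works but confocal imaging still shows nothing, try membrane fractionation, surface biotinylation where the apical surface is accessible, or immunogold electron microscopy. If those agree, the transporter may be changing activity without moving appreciably.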